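A hasty reader might think that excluding very common genetic variants makes an estimate of adaptation safer. Yet without recombination, beneficial mutations drag mildly harmful neighbours to high frequency and fixation. The cutoff removes the evidence of this, so passengers are counted as adaptations.

In migration assays, cells are counted on the underside of a porous membrane. During long runs, some cross and then drop into the well below. Discarding that well undercounts crossing, especially after treatments that weaken attachment.

The mechanisms differ, but each procedure excludes something that the answer needs.

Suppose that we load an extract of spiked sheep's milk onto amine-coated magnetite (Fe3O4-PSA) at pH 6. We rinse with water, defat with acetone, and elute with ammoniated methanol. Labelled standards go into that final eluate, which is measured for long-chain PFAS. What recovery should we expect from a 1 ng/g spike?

Defatting also sets material aside before measurement, and any target that follows it goes uncounted.

| Case | Kept | Excluded |
|---|---|---|
| Genetics | Mid-frequency variants | Common passengers |
| Migration | Attached cells | Fallen cells |
| Milk | Basic eluate | Whatever acetone releases |

As with the cells, expect a low result, perhaps a nondetect, which could be blamed on poor binding.

The analogies cannot tell you which solvent releases PFAS. Weak anion-exchange cartridges hold them through an organic wash, but on these particles plain acetone elutes them without base. The ammoniated methanol probably gets only the remainder.

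Remove fat before loading, by freezing the extract at −20 °C for an hour and filtering. Sonicate the loaded particles in 2 mL of acetone for 30 seconds, and send that acetone for analysis in polypropylene vials without PTFE liners.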